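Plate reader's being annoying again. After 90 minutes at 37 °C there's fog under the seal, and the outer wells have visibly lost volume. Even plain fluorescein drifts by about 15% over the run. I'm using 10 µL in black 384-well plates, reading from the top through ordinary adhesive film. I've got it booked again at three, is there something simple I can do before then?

Yes, use a larger volume and a better seal. Evaporation and condensation probably explain most of that drift.

1. Go to 20 to 25 µL if reagents allow. Otherwise, try 5 to 10 µL of mineral oil over your 10 µL.
2. Leave the outer two rows and columns free of samples and fill them with water.
3. Borrow optical qPCR film, press it down firmly with a paddle, especially around the edges, and spin briefly.
4. Preheat the reader for 20 to 30 minutes. If it allows, set the top heater 1 to 2 °C warmer than the bottom, since fog forms when the film is cooler than the liquid.
5. If you have clear-bottom black plates and bottom optics, read from below to bypass the fog. Recheck the gain and focal height after changing plate or volume.

Before three, put a fluorescein plate with and without oil in a 37 °C incubator and compare liquid loss. Fogging depends on the reader, so include fluorescein wells in the real run too. A shift over the first ten minutes is usually just warming. If they keep fading with clear film and steady volumes, reduce the flashes and read less often to limit bleaching. You can also normalize to those wells to correct any remaining shared drift.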